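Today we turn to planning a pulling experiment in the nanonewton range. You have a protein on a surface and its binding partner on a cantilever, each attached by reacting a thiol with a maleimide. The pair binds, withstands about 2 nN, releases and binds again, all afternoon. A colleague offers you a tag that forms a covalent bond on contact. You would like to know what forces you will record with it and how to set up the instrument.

Most of you will predict at least 2 nN, because covalent bonds are strong. Your starting assumption should actually be a lower number. All afternoon, your reversible pair has been exercising its anchors, above all those on the cantilever. Stretching helps hydrolyze the succinimide ring in each adduct, and the opened form holds more force. Your record pulls probably came from those veterans. The covalent tag never lets go, so its anchors face a breaking load while they are still new.

Begin, then, by sketching the whole tether. Ask of each maleimide whether it has ever been hydrolyzed or loaded. One neglected end is enough to limit you.

Next, do a trial run with the cantilever and deflection range you already use. Nobody can give you a universal size for the decrease.

Now choose your handle. For sheer force, stay reversible. If you require the covalent tag, you might abandon maleimide on both sides, soak the conjugated surfaces in mildly alkaline buffer, or stretch gently before pulling to rupture. These are remedies to validate, and proteins can suffer at high pH.

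When the curves arrive, discard everything except single tethers with the expected unfolding signature. Multiply retraction speed by the slope of force versus piezo displacement just before the break. That gives the loading rate, which you must match between conditions. Look at medians and high percentiles, since a bigger dataset tends to contain a bigger maximum.

Then challenge my explanation, because the evidence is thin. Put the same construct on fresh and pre-hydrolyzed anchors. If treatment raises the forces, the closed ring is implicated. Otherwise, suspect unfinished hydrolysis or another fragile link.

Finally, describe any domain that stays folded as stable only up to the forces you reached. And remember that you may see no decrease if your rings were already open, your anchors use different chemistry, or your old handle was weak.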